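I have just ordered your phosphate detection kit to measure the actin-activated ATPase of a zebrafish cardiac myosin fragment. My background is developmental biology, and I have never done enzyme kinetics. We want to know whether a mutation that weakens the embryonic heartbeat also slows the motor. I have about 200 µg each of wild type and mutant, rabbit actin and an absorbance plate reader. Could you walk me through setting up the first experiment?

Start with a wild-type time course to find conditions where phosphate rises linearly. Assuming your kit uses malachite green:

1. Prepare phosphate-free buffer: 10 mM imidazole pH 7, 10 mM KCl, 3 mM MgCl2, 1 mM DTT.
2. Polymerize actin in this for an hour.
3. Set up 100 µL reactions: 0.1 µM myosin (1 to 2 µg), 20 µM actin, and both together.
4. Add 1 mM ATP at 28 °C.
5. Stop aliquots at 0, 5, 10 and 20 minutes following the kit instructions, diluting about tenfold. Read alongside phosphate standards, keeping development times identical because acid hydrolyses ATP.
6. Subtract the actin-only slope and divide by myosin head concentration for turnover per second.

Then compare both proteins in triplicate across 0 to 60 µM actin. Normal ATPase would still leave force or sliding defects possible.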